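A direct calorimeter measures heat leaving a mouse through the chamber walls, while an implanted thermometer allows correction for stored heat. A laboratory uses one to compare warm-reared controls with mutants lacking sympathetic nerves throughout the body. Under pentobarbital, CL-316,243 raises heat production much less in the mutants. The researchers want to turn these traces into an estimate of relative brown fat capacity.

Sustained heat production requires oxygen, whichever instrument measures it. Let C be the tissue's capacity for extra heat production and D the extra heat that oxygen delivery can support. As a simplification, the induced response is R = min(C, D).

The mutant-to-control ratio therefore estimates relative capacity only when D ≥ C in both groups. Pentobarbital depresses the heart and lungs. If mutants cannot compensate, their R reports D, and a large deficit appears despite equal C. Subtracting a saline response cannot recover C. This explanation is plausible but not directly tested.

Removing anesthesia should raise D but adds a handling and movement term, giving R = min(C, D) + H. To minimize H, acclimate awake mice at 33 °C for about 90 minutes, inject saline to reveal the handling transient, and allow a common settling interval. Give CL at 1 mg/kg subcutaneously, average approximately minutes 40–180, excluding spikes, and subtract baseline. Account for mass, sex, and activity.

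Finally, eliminate D by measuring CL-stimulated respiration in collagenase-digested fat. Normal respiration, depot mass, UCP1, and respiratory chain proteins indicate that any remaining gap arises elsewhere.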